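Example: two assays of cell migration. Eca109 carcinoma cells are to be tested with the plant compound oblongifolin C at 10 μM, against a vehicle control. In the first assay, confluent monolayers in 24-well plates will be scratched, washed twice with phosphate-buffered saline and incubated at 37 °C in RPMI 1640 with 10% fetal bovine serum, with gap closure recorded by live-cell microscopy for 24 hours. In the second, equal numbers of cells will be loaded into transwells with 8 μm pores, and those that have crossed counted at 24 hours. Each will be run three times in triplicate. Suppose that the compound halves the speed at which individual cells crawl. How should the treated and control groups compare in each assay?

Both assays depend on how far cells travel in a fixed time. In the scratch, cells at each edge crawl into the gap, so halving their speed should roughly halve the rate of closure while the gap remains open. In the transwell, cells must reach a pore and squeeze through it, so fewer of the slower cells will have crossed by 24 hours.

Cell number also contributes. In 10% serum, carcinoma cells can divide roughly once in a day, and a compound that killed them or slowed their division would leave fewer to fill the gap or be counted. If we were inferring an unknown effect on motility from the endpoints alone, that would need separating out. Here, however, slower crawling is given, and any loss of cells would push both readouts in the same direction. It could enlarge the difference, but would not erase or reverse it.

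The size of the difference is easier to predict for the scratch. The time-lapse record gives a closure rate before the control edges meet, whereas transwell counts also depend on attachment time and on how many cells remain above the membrane, so they need not fall by exactly half.

The treated group should therefore show less migration in both assays. Its scratches should close at roughly half the control rate, leaving wider gaps at matched times, and clearly fewer of its cells should cross the transwell membrane.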